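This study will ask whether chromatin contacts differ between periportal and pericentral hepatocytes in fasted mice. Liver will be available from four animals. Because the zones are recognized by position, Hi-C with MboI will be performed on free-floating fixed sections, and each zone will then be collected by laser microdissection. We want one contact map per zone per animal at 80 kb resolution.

Section thickness will be set at 8–10 µm, roughly one nuclear diameter, because the whole comparison depends on adequate digestion. Slices of 50–100 µm would be easier to handle, but MboI cuts poorly above about 10 µm. We will rely on fixation to keep thin sections intact, including in hot SDS.

1. We will fix small blocks in 1% paraformaldehyde for 4 h at 17°C and quench with glycine. Less than 3 h leaves liver too soft, while days in 4% prevent digestion.
2. We will check fixation by looking for clear nucleosomal bands after micrococcal nuclease treatment. This will not count as approval of thickness, since that enzyme also digests thicker sections.
3. We will cut 8–10 µm vibratome sections in ice-cold PBS, starting at 0.5 mm/s and 0.75 mm amplitude.
4. Sections will be lysed on ice for 20 min in buffer with 0.2% Tween-20, then treated with 1.2% SDS at 65°C for 1 h and 1% Triton X-100 at 37°C for 15 min.
5. Overnight MboI digestion at 37°C will be followed by biotin fill-in for 2 h at 37°C and ligation for 8 h at 25°C.
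6. DNA from spare sections must show a shorter smear after digestion and a sharp high-molecular-weight band after ligation. The cutoff rests on one tissue, enzyme and fixation, so changing any of these will require a thickness series.
7. We will stain and dissect about 1,500 nuclear profiles per zone per animal. At two partial nuclei per cell equivalent, this supplies the roughly 750 equivalents needed for 80 kb. We will verify input by dividing DNA mass by 6 pg, aiming for 4.5 ng.
8. After sequencing and deduplication, we will look for roughly two-thirds or more valid pairs, about four-fifths of them intrachromosomal.

Zones will then be compared within each animal at matched depth.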